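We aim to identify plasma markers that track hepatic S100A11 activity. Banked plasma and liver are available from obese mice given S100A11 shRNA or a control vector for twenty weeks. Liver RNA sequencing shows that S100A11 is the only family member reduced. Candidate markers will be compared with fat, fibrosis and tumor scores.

Before assigning markers to S100A11, we will blot both groups' livers for S100A11 and S100A10 with paralog-specific antibodies. Lengthy knockdown can reduce S100A10 protein unnoticed by RNA assays or brief cultures, although evidence is limited. That loss could exaggerate fibrosis improvement and conceal tumor protection.

If S100A10 is reduced, we will silence it alone in matched mice and measure the markers and steatosis, since laboratories disagree on which way fat moves. Until S100A10 is shown preserved or restored, we will describe the markers only as responding to treatment.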